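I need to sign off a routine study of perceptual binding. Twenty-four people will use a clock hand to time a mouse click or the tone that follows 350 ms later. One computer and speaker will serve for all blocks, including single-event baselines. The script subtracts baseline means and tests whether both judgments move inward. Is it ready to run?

Most people would ask about audio latency, but a fixed lag from the same equipment drops out in the subtraction.

I am less comfortable with letting one figure stand for every trial. Whenever unlike responses are summed, something large can survive as only a trace. A receptor that both raises and lowers the messenger cAMP can look almost inactive, because the assay shows the net result.

My components would dilute each other instead of opposing. Most answers will concern the right event, while a few may concern the wrong one and land 350 ms away. A 4% slip rate gives about 14 ms of inward shift per event, which the script could declare to be reliable binding.

So it isn't ready, since its means look the same under slips and under a perceptual change. I will retain all reports and fix each person's click and tone distributions from baseline. Then I will fit a mixture with a single slip probability and compare it by AIC against null and causal-inference models. Before recruiting, I will simulate model recovery at our trial count and commit to presenting results both with and without the people whom the mixture fits best.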